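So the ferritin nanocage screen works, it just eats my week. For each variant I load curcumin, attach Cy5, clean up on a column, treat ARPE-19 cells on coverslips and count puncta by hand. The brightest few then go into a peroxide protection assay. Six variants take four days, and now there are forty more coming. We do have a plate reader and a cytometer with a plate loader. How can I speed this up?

I'd make peroxide protection the first screen, in 96-well plates, and save Cy5 for the winners. Protection is what you're after, and bright puncta can reflect labeling efficiency or cages stuck in lysosomes.

Load the variants in parallel and remove free curcumin with a 96-well desalting plate, spinning out any precipitate first. Measure loading at about 425 nm after diluting an aliquot into ethanol, and dose at equal curcumin. Forty variants at three doses in duplicate fit on four or five plates with controls.

First find a peroxide dose that kills about half the cells, and keep confluence and medium constant, since density and pyruvate both shift sensitivity. Use your usual pretreatment, wash, challenge, and read viability with resazurin or an ATP assay. Include untreated, peroxide-only, free curcumin, empty cage and reference variant wells on each plate. Run your six known variants first to check that the assay separates them. After that, all forty should take about a week.

If protection is too noisy to rank, or you need uptake for every variant, use the cytometer. Label with Cy5 in plate format, treat, trypsinize, and record median fluorescence in live cells, corrected for dyes per cage. A 4°C control estimates surface binding. Either way, image only the best five or so, and let CellProfiler count the puncta.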